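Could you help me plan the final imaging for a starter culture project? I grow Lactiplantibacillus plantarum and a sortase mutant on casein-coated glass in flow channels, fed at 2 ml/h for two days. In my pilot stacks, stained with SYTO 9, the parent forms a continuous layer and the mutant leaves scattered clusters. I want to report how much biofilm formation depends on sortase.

Confocal biomass includes cells that are merely lying on the glass, because slow feeding may never clear them. Your mutant could therefore look partly defective when it barely attaches at all.

On spare parent channels, increase the flow until drifting cells vanish and biomass levels off without the layer tearing. Flush every channel at that rate, for the same time, with warm medium. Then slow the pump, add SYTO 9 and propidium iodide, and image. Count only retained, viable clusters as biofilm. The error's size is uncertain, so compare transmitted-light views before and after flushing.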